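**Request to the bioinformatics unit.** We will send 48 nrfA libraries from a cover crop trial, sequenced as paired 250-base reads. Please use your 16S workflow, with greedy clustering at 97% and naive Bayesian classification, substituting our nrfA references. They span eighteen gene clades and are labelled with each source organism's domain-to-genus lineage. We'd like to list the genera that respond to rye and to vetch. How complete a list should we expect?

**Reply.** Our workflow assumes that sequences which look alike come from related organisms, and you are moving it to a marker for which that often fails. Once resemblance and naming part company, bootstrap votes probably go to several unrelated taxa, none of which gets enough to be reported.

For nrfA, a clade may include several phyla, and a genus may appear in several clades. Expect a patchy list, with many OTUs liable to stop at Bacteria, including ones that respond to your crops. The few named genera could then be mistaken for the main responders. There is also some evidence that greedy clustering makes nrfA names coarser and treatment differences harder to detect.

We suggest two changes. We would cluster with OptiClust at 97%, and rebuild your taxonomy file with the gene clade before every rank, following `CladeX_Bacteria;CladeX_Phylum;` down to genus. Please send a clade for each gene copy, or we can place them on a protein tree. We'll begin at a cutoff of 50, tune it on held-out references, and confirm the important responders on the tree. Your list will give each one's clade and deepest supported taxon, which won't always be a genus.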